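It is easy to conclude that a visual neuron's inputs are all shaped alike when a map made with flickering bars shows no differences. But every bar stimulates many overlapping inputs, and only their total is recorded. Aggregation can erase distinctions that, in models, are enough to make the neuron prefer one direction of motion.

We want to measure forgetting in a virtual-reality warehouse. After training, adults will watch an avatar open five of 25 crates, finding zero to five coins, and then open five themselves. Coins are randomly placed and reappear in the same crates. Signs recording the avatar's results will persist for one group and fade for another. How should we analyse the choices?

A group score would aggregate too, shrinking any pronounced change in a few participants.

- The inputs correspond to individual people.
- Their shapes correspond to search strategies.
- The featureless map corresponds to a mean that suggests uniform forgetting.

Forgetting could thus be overstated. On flat grids, hiding a demonstration can make a minority of trained, comprehending adults copy even its failures, for reasons still unknown. Whether this extends to virtual reality needs checking.

Plot omitted coins and revisited empty crates for each person. Classify as copiers those who reopen the avatar's exact set after at least half its imperfect searches. Before naming a memory cost, compare copier frequency between groups and report the gap both with and without these people.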